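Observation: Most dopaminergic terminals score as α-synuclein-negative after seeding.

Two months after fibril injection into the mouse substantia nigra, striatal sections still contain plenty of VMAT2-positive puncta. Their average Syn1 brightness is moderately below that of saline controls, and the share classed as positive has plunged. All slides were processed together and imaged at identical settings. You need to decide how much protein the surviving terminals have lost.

Possible causes: The protein may really be depleted, moderate dimming may have carried many puncta below threshold, or aggregation may have covered residues 91–99, where Syn1 binds. These can occur together, and repeating the Syn1 stain will not distinguish covered protein from absent protein.

Main remedy: Add an antibody that binds outside the fibril core, such as Syn9027 (residues 130–140). For every animal, run it and Syn1 on separate, adjacent series, each with VMAT2. Draw masks from VMAT2, subtract background, and obtain one mean per mouse. Work out 100 × (1 − seeded mean / saline mean) for each stain.

Interpretation: If both stains weaken, report depletion and quote both intensity values. If the C-terminal stain is weaker but still marks most puncta, describe them as retaining a reduced amount of protein. If only Syn1 weakens, depletion is unconfirmed.

Further checks: Masking is plausible but has not been established, and affinity could also contribute. Verify that the antibodies mark similar proportions of saline terminals. Then shift each cutoff up and down, equally for both groups, to see whether the disagreement survives.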